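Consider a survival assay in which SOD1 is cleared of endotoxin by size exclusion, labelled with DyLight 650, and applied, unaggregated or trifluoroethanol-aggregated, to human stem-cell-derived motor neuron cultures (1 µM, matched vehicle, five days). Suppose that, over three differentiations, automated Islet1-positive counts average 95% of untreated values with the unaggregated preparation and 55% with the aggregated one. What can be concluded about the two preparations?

Let's put up what the two arms share: the same protein, endotoxin clearance, dye, nominal concentration and vehicle. What separates them is the aggregation treatment, and the counts differ by 40 percentage points. Dividing 55 by 95, we have about 42% fewer Islet1-positive cells with the aggregated material.

Could the dye be killing them? It would have to account for most of that gap, yet the unaggregated protein carries the same label and leaves counts at 95%. Aggregates might deliver more dye into cells, but we would then need a water-soluble, covalently attached label to be strongly toxic in a dark incubator, which is unlikely. The matched vehicle similarly covers carried-over trifluoroethanol.

Might any aggregated protein do the same? Possibly, and we would need an unrelated labelled aggregate before claiming that the effect is unique to SOD1. Our question is about these two preparations, though, and another aggregate proving toxic would leave their difference intact.

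We can also ask whether cells have lost Islet1 without dying. About four in ten would have to fall below the detection threshold while staying alive and attached. Some dimming under stress is possible, but over five days cell loss is the more natural reading of a drop that large.

So we conclude that, at 1 µM for five days, the aggregated SOD1 preparation is toxic to these motor neuron cultures, reducing motor neuron counts by about 45% relative to untreated cultures, while the unaggregated preparation has little or no effect. Under these conditions, the toxicity depends on aggregation.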